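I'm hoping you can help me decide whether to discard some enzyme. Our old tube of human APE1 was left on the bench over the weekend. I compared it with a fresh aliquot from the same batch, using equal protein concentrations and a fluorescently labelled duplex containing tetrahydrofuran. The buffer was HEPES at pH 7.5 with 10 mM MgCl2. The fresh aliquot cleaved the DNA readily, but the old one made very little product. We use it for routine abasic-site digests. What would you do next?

I would take the result at face value and conclude that the old tube has lost activity. Poor cutting in this buffer can be deceptive with a peptide-thiazolidine adduct, which even healthy APE1 hardly incises until magnesium is lowered to about 0.1 mM, preferably at pH 6.8. You used tetrahydrofuran, for which standard buffer is all that is needed, and your fresh aliquot confirms that the assay works. Changing the buffer or moving the label would add nothing to this decision.

If you want to exclude a pipetting slip, repeat the comparison once from a single master mix. Make fresh dilutions of both tubes to 0.1, 1 and 10 nM, include a reaction without enzyme, and collect several points over ten minutes at 30°C. Measure the fraction cleaved on a denaturing gel and subtract the blank. Using dilutions that give linear early progress, divide each rate by its enzyme concentration. The ratio of old to fresh estimates the activity remaining.

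If it is still low, discard the tube and carry on with fresh single-use aliquots in your usual buffer.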